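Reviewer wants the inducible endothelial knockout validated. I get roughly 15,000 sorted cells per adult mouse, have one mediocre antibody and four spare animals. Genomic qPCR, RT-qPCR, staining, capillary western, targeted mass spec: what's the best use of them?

I'd use the sorted cells for RT-qPCR and genomic qPCR, and stain tissue from the same mice. With 15,000 cells, capillary western depends too much on your mediocre antibody, and targeted mass spec is only worthwhile if the protein is abundant and your core already has a low-input assay.

If the four must include controls, use two knockouts and two tamoxifen-treated Cre-negative littermates, and plot each animal. If you can find controls elsewhere, use all four as knockouts. Match your manuscript's dosing and interval, and fix a piece of the relevant organ before digesting the rest.

Sort live CD31-positive, CD45-negative cells straight into lysis buffer for a micro-scale combined DNA and RNA kit, keeping CD31-negative cells to show specificity. Expect tens of nanograms of DNA and perhaps less RNA, which is enough for both assays. Rehearse on wild-type cells first.

For RT-qPCR, put at least one primer inside the floxed exon, since the deleted transcript may be stable. Include two reference genes, plus Cdh5 or Pecam1 to show enrichment. For genomic qPCR, measure the remaining floxed exon against an unaffected locus, calibrated to Cre-negative DNA, or use digital PCR if you have it. Check sort purity too, because 10% contamination makes complete deletion look like 90%.

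Titrate the antibody on spare sections, then co-stain with ERG or CD31 and score blind at identical settings. Loss of endothelial signal with staining retained in neighboring cells is persuasive even with some background. If the antibody fails, use BaseScope against the floxed exon on the same tissue. In that case, claim only gene and transcript loss, since a long-lived protein can outlast both in cells that rarely divide.

Should the reviewer insist on protein, or your conclusion rest on a lack of phenotype, try capillary western on bead-purified lung endothelium, which gives far more cells, although it only validates deletion in that vascular bed. Assuming lung isn't already your source, prepare and freeze those pellets at the same harvest so you won't need more mice.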